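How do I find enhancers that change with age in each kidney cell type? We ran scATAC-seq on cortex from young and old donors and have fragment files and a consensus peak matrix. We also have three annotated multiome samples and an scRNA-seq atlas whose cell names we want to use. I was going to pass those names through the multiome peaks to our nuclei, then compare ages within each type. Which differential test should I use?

Sum peak counts per donor and cell type, then test with edgeR or DESeq2. First, though, reconsider the labelling, because misassigned nuclei can dilute or mimic an age effect.

Assign labels from gene activity scores. Your multiome bridge permits peaks, but most peaks go undetected in any nucleus, and pooling by gene appears to remove more noise than useful enhancer signal.

Count fragments over each gene body plus 2 kb upstream, processing multiome and query identically. Fit partial least squares (PLS) regression from normalized atlas RNA to labels coded +1 and −1. Apply it to the multiome RNA and rescale the scores, keeping them continuous. Fit a second PLS from multiome gene activity to those scores, apply it to your nuclei, rescale, and take each top label.

Support for this choice is narrow and mainly concerns broad types. Check it by bridging with each multiome sample in turn and comparing both inputs on the others, averaging error across types. Then return to peaks for the enhancer tests, which need individual elements.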